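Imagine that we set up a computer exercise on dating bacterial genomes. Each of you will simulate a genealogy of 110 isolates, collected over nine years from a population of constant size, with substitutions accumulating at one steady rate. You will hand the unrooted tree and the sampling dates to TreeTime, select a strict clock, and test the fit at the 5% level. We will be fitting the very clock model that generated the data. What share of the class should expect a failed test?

The tempting answer is one in twenty, but you should expect roughly 20-40%. TreeTime has to choose a root, which it does by root-to-tip regression, and the extra failures come from putting that root in the wrong place. The same happens with ape's rtt followed by node.dating.

Give the program the true rate and the excess remains. Give it the true root and it passes about as often as other tools, even while estimating the rate itself. Notice how easily you could have blamed a perfectly good clock model.

Now, a failed test does not tell you how wrong your dates are, and they might barely move. To find out, refit with the same settings and the simulated root fixed, then compare diagnostics and key dates.

Whenever the root is unknown, let BactDating, treedater or LSD find it. On trees like ours, they fail about 5% of the time or less. Whichever program you use, run posterior predictive and residual checks in DiagnoDating, and test the residuals on posterior or pseudo-posterior trees.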